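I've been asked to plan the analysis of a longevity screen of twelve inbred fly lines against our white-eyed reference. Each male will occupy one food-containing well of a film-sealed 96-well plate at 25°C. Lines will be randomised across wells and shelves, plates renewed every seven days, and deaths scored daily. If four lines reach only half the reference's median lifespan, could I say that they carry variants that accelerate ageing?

People will ask about incubator position, but randomisation keeps that from systematically favouring a line.

It does nothing about a setting that everyone shares, however. These lines have different backgrounds, and equal conditions can leave them unequally far from what they need. Enzyme screens go wrong this way: an RNA polymerase that prefers mild acid looks unproductive in the alkaline buffer designed for the standard enzyme.

My standard enzyme is the white-eyed reference, and my buffer is the seven-day plate. A white-eyed strain can live normally on that schedule while wild types die early. The four lines' lifespans could therefore be underestimates, and we might end up mapping tolerance of the wells while calling it ageing.

The likely culprit is condensed water, rather than food drying, though that cause hasn't been isolated. Bigger wells don't solve it and may be worse for old flies. Renewal every 2–3 days improves survival in vulnerable strains, although I can't assume it restores full lifespan.

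Before making the claim, I'll ask for those lines and the reference on both schedules, with replicate plates and conventional vials, for the entire assay. I'll look for daily death rates that rise with plate age, distrust any deficit that shrinks with frequent renewal, and compare all lines at the interval that the most vulnerable one requires.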